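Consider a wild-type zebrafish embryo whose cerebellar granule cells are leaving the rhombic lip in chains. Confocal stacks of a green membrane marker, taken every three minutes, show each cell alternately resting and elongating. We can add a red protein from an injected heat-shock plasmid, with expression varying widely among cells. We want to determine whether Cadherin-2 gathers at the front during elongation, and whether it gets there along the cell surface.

The natural first choice is full-length Cadherin-2 fused to mCherry. But every red molecule is added to the native supply, so brightness brings extra adhesion and catenin binding, and migration can stop.

Removing adhesion alone leaves tails that probably compete for catenins while holding on to no neighbor. That is dominant-negative architecture, which can immobilize even well-polarized cells. Both connections must therefore go. Position can still be reported through sideways association with native cadherin. The procedure follows from this.

1. Preserve the signal peptide and prodomain for delivery and processing, and EC1 with lateral pairing in mind.
2. Remove EC2–EC4 to discourage binding between cells.
3. Retain EC5, the transmembrane segment and its following charged residues.
4. Substitute mCherry for all the remaining tail. Granule cells can migrate while expressing this protein brightly.
5. Induce around migration onset. A constitutive promoter would need its own tolerance test.
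6. Since interference should grow with dose, compare the brightest cells with unlabeled neighbors for departure, chain formation, speed and direction. Include the ectodomain-deleted dominant negative as a disruption control.
7. Since localization is borrowed, verify colocalization and co-immunoprecipitation with differently tagged full-length Cadherin-2.
8. Use the membrane marker to distinguish surface clusters from Golgi and vesicles.
9. Split each cell into thirds. Calculate front share = front / (front + middle + rear), and likewise for the others, which cancels overall brightness. Keep resting and elongating phases separate, because pooling blurs the shift.
10. To detect transport, exchange mCherry for a photoconvertible protein, convert a small patch and track it through one step, roughly 45–60 minutes.

The supporting evidence is slim, and the danger of retaining the tail on this particular deletion is inferred. Building both versions would test it. The reporter may also differ from the native distribution, so exact native proportions call for an endogenous tag.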